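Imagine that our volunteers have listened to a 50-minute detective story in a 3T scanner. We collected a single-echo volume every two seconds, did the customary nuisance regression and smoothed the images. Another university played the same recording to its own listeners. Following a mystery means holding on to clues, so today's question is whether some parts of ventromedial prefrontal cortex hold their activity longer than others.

Many of you will say that noise can only shorten a timescale. That is true of white noise. Above the sinuses, however, the worst voxels can look the slowest, and signal quality may account for around half the variance in your map. One untested explanation is that smoothing removes thermal noise and leaves the slow effects of breathing and movement.

So give every voxel two numbers. One is its temporal signal-to-noise ratio, or tSNR: the mean, saved before denoising, over the standard deviation. The other is its decay time. Fit a·exp(−bt) + c to about 100 seconds of autocorrelation and take ln[a/(0.1 − c)]/b, flagging any voxel whose c is 0.1 or more.

Now, here is the part to write down. Regress decay time on tSNR within each university's data, and correlate the leftover maps. What agrees is your candidate finding. I say candidate because both sets of listeners have sinuses.

Labs disagree about this effect, so plot those two numbers against each other yourselves, then change the smoothing and filtering and look again.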